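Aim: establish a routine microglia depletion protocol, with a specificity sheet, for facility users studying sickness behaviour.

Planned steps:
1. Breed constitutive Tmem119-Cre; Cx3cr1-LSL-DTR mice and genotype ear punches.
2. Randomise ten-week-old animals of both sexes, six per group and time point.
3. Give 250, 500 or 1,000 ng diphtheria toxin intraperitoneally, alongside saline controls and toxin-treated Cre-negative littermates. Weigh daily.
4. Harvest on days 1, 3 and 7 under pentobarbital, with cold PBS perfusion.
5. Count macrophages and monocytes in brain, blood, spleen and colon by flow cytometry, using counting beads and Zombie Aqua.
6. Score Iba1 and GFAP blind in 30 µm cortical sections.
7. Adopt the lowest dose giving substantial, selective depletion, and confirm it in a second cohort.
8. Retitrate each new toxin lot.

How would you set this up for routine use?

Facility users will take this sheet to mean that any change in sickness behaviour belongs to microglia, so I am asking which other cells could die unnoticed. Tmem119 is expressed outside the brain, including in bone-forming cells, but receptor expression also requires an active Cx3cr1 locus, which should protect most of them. That leaves any macrophage expressing both genes in an organ nobody collects. Which organ cannot be worked out from the plan. There is experimental evidence in these mice, so far limited, that lung interstitial macrophages express both strongly and are depleted by just 50 ng, which spares microglia. I would therefore expect their loss throughout the 250 to 1,000 ng range.

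Would any planned control warn us? Blood monocytes and splenic and gut macrophages can stay normal while these lung cells disappear. Cre-negative littermates lack the receptor, so they test only receptor-independent toxicity. Weights cannot identify a missing population, and the second cohort and lot retitrations repeat the same omission. The sheet could certify selectivity while users credit microglia with effects that might arise in the lung.

I would make two additions. Collect lung on days 1, 3 and 7, counting CD64-positive, CD11b-positive interstitial macrophages separately from the abundant CD11c-high alveolar cells that would mask their loss. Also include a 50 ng group. If it loses the lung cells with microglia intact, users should carry it as a comparison, since a behavioural change there argues against microglial loss as the sole cause.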